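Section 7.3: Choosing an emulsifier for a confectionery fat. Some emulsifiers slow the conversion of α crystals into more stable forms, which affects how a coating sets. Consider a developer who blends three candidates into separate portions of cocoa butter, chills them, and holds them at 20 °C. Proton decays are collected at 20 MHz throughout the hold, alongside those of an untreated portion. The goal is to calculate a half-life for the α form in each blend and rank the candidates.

A half-life is only as reliable as the α fractions behind it. If each phase is given one function, the α Gaussian tends to absorb β/β′ signal that a lone sinc misses. False α then grows as true α disappears, making conversion look slow or incomplete and possibly changing the ranking.

The remedy is to constrain α tightly while describing β/β′ generously. Acquire 100 µs of FID joined to a CPMG train spanning the liquid decay, and fit only amplitudes, by non-negative least squares. Represent α by 20 Gaussians, exp[−½(t/T)²], spaced linearly over 11–13 µs. Represent β/β′ by 40 curves exp[−½(Bt)²]·sin(At)/(At), spaced linearly over A = 0.145–0.190 rad/µs, together with 100 log-spaced exponentials over 17–45 µs. Semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) each receive another 100. B, typically 0.060–0.067 µs⁻¹, is set once using a well-tempered specimen.

Plot summed α amplitude over total amplitude against time, and read off when it halves. Because these fractions are semi-quantitative, accept only rankings that exceed replicate scatter, and verify early and late points by diffraction.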